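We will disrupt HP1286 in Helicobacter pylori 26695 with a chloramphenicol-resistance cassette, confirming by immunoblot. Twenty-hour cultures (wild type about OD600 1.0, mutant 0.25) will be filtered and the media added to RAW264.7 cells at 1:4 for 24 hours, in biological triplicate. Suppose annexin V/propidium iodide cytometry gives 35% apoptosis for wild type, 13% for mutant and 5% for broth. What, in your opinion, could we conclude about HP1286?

A culture filtrate contains everything the bacteria release, including VacA and other apoptosis-inducing factors, in amounts that roughly follow cell density. Could poorer growth alone explain the mutant's weaker effect? Here it could. The mutant reaches a quarter of the wild-type density, and its apoptosis above broth is 8 percentage points against 30, also about a quarter. That is what a proportional response would give if HP1286 contributed nothing directly.

These results would show that the disruption impairs growth, but would leave HP1286's role in apoptosis unresolved. Compare filtrates from density-matched cultures, include wild-type filtrate diluted fourfold in broth, and test whether complementation restores any deficit that remains.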